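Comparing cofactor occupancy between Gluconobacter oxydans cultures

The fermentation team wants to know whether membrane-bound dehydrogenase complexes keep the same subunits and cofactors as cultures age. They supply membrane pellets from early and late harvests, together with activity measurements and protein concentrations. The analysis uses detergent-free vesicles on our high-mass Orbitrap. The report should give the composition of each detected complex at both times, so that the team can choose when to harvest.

Cofactor assignments require complexes that leave the membrane intact in the source and keep arriving long enough to be identified. The additive in step 3 is therefore the key choice.

1. Homogenize each pellet in 500 mM ammonium acetate. Cavitate under nitrogen near 750 psi for 20 minutes on ice, which avoids sonication's local heating. Adjust pressure until light scattering shows uniform 100–200 nm vesicles.
2. Wash on a 100 kDa filter to remove small contaminants.
3. Formulate at about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol. Do not remove this glycerol. It supercharges mildly and stabilizes vesicles that otherwise tend to aggregate. Stronger agents, such as 0.1% 3-nitrobenzyl alcohol, belong with synthetic liposomes of up to 1,000 lipids per protein, whereas native membranes have about 30–50. Membranes near three may need no supercharger.
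4. Spray at 1.2–1.5 kV from uncoated 4–5 μm emitters with a platinum wire. Keep aperture and position consistent between harvests, because supercharging depends on initial droplet size.
5. Survey near −160 V desolvation and 300 °C, with about 5 V in the collision cell, so that release precedes isolation.
6. Repeat without glycerol at the same settings. Both the concentration and the lipid-ratio rationale are provisional, so confirm that glycerol resolves more complexes and sustains the signal throughout an acquisition.
7. Isolate each complex and identify it by combined electron-capture and collisional fragmentation, averaging about 2,000 microscans to bring out weak fragments.
8. Eject subunits in a separate acquisition. Verify that masses and charges sum to the precursor and that expected cofactors remain, then compare harvests.
9. Report missing complexes as undetected. Detection favors abundant proteins with large solvent-exposed regions, so a missing peak does not establish loss from the culture.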